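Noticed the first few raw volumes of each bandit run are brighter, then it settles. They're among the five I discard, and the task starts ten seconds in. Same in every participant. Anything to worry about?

No, that's normal. The first volumes are brighter because longitudinal magnetisation starts fully relaxed and takes a few seconds to reach steady state under repeated excitation. Discarding those volumes is the standard remedy, and your task starts after the signal has settled.

Just make sure your onsets are measured from the first volume you keep. If the log counts from the first acquired volume, subtract five TRs from each onset, and trim any motion or physiological regressors to match. Otherwise, carry on as you are.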